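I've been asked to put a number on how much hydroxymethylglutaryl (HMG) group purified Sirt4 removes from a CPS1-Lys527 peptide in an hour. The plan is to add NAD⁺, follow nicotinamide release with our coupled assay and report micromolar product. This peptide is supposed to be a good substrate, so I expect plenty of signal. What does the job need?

It needs a measurement of the peptide itself. My instinct is to count one deacylated lysine per nicotinamide, but with this enzyme and peptide, nicotinamide release is two to three times the deacylation seen by mass spectrometry. Being a good substrate doesn't make the readouts match. A no-peptide blank won't rescue me either, because the gap depends on the HMG peptide being there.

So I'll run LC-MS beside the coupled assay under identical conditions: 5 µM Sirt4, 500 µM peptide and 2 mM NAD⁺ at room temperature. At 0 and 60 minutes, I'll quench aliquots with an equal volume of 0.5% trifluoroacetic acid. The acetyl version goes through both assays too, and its two numbers should agree.

That control can't tell me whether the HMG peptide and its product ionize differently. I therefore need standards for both, and I need to see that substrate lost equals product formed.

I'll order the standards and the acetyl peptide first, and the number I hand back will be the calibrated LC-MS product concentration.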